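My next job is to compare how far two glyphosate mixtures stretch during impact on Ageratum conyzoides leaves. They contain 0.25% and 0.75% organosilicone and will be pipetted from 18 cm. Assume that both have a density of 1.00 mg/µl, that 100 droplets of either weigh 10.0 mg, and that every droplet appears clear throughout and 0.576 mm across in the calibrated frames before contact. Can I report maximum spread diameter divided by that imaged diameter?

A camera measures the outside of a droplet, so its diameter reflects the amount of liquid only when the droplet is liquid all the way through. Pipetted glyphosate droplets with organosilicone sometimes hold air bubbles, which make them wider. That is thought to be why, on hairy Ageratum leaves, the ratio falls between 0.25% and 0.75% surfactant even as the final wetted area rises.

Do my numbers leave room for air? Each droplet weighs 0.100 mg, so it holds 0.100 µl, or 0.100 cubic millimetres, of liquid. A sphere of that volume V has a diameter of (6V/π)^(1/3), which comes to 0.576 mm. That is just what the frames give for both mixtures, and the droplets are clear inside. Nothing is padding my denominator.

My question is about stretching during impact, which is what this ratio describes. I'll find the frame of widest spread for each droplet, divide that width by its imaged diameter before contact, and compare the two mixtures on the ordinary spreading factor.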